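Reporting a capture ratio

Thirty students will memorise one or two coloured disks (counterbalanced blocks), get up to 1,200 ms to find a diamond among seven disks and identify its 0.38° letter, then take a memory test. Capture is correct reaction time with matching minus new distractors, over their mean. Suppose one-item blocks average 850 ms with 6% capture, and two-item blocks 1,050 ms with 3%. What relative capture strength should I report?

My arithmetic gives roughly 51 ms of capture with one item and 32 ms with two. Dividing by mean reaction time is meant to handle different baselines, but it assumes that slow responses are still recorded, as they are in easy searches finishing well before a deadline.

Here I have a tiny letter to identify and only 1,200 ms. The one-item mean leaves 350 ms of room, while the two-item mean leaves just 150 ms. With a rough underlying spread of 150 to 200 ms, I would expect perhaps a third to a half of two-item responses to overrun. Matching distractors push more trials past the limit, removing the very trials that show capture. On those assumptions, a true delay would appear at roughly half its size or less with two items, but at 80 to 90% with one. That could explain the entire difference, and hurrying to beat the deadline would also compress it.

I would not report the nominal ratio of 0.5 as relative capture strength, because it is probably biased downwards and equal capture remains plausible. I would allow responses for around three seconds or without a limit. For data already collected, I would report timeouts and errors by condition and model the censored responses.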